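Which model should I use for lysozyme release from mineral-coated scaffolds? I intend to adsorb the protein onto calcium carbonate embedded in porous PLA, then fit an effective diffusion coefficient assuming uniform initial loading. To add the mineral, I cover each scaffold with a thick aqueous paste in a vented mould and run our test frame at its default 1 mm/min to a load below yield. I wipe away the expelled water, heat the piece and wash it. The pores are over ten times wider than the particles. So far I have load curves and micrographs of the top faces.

Your assumption of uniform loading needs attention first. Pressing at 1 mm/min tends to leave little mineral inside, whatever the top face looks like. Protein held mainly near the outside has a short escape path, which could inflate your fitted coefficient.

The likely trouble is that paste loses water during a slow stroke and becomes too stiff to enter. Generous pores and a normal load curve cannot exclude this.

Remake the scaffolds at the same load, moving the plunger at 100–200 mm/min the whole way, with no slow final approach. Try a spare first and reduce the stop trigger if it overshoots. Heat each piece in its packed powder, cool, sonicate in water for 30 minutes, and dry. Calculate mass gained over final mass, then image a cut through the centre.

This advice rests on early evidence from one system, so try several speeds with force and heating fixed, and pick one where mass gain has plateaued. Fit the uniform-loading model only after confirming that mineral and protein both reach the core.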